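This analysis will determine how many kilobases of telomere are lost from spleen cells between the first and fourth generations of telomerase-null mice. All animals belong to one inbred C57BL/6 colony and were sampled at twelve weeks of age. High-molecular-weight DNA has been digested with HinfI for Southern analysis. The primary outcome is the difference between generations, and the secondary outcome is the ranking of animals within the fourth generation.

The natural first choice is to subtract one generation's mean terminal restriction fragment (TRF) length from the other's, and that is the right analysis here. Mouse HinfI fragments contain roughly 10 kb of subtelomeric DNA, which must be removed when stating absolute repeat lengths or comparing mice with humans. Our animals share one background and one enzyme, so that contribution cancels in a difference and leaves rankings unchanged.

1. We will quantify the digests fluorometrically and load equal amounts on pulsed-field gels. Each gel will carry size markers and both generations, so that gel differences cannot pass for generation differences.

2. Samples with short telomeres will also be run on a constant-field 0.7% gel. Pulsed-field analysis can miss fragments below about 5 kb, which could make us underestimate the loss. We will report any disagreement between the gels.

3. We will denature the DNA, hybridize it with a telomeric probe and collect unsaturated images. Degraded or incompletely digested samples will be prepared again.

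4. An analyst unaware of generation will calculate each lane's mean as M = ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the background-subtracted intensity at length Lᵢ. Replicate lanes will be averaged to give one value per mouse.

5. We will estimate first-generation M minus fourth-generation M using a linear model with generation and gel as factors. The loss will be reported in kilobases with a 95% confidence interval.

6. Fourth-generation animals will be ranked by M after allowing for gel, and gaps smaller than the variation between replicate lanes will be treated as unresolved.

No offset will be estimated or subtracted, since removing the same number from every animal would change neither outcome. Tables will label individual values as mean TRF lengths, and the difference between generations will be interpreted directly as telomeric DNA lost.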